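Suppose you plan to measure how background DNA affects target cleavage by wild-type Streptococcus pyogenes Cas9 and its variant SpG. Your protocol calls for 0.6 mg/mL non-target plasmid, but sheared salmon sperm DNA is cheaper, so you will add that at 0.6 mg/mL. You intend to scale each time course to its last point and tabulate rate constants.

The dose here was chosen for plasmid and is being applied to a different DNA.

**1. What can that do to the reactions?**

At this mass, salmon DNA can inhibit far more strongly. SpG cuts slowly amid plasmid but gives no detectable product amid salmon DNA, and wild-type can stall at about a fifth of the target. Salmon DNA may offer more binding sites, or the preparation may contain something that traps the enzyme.

**2. Would the planned table reveal a wild-type stall?**

No. Both DNAs slow the fast phase a few-fold, and scaling to the last point erases the plateau. Fit the fraction of total target cleaved with free amplitudes, and list these beside the rates.

**3. What should you run first?**

Test both enzymes with no competitor and with each DNA at 0.6 mg/mL, sampling at 1 minute, 10 minutes and 2 hours. If the DNAs differ or a curve is flat, try lowering each separately through 0.2, 0.05 and 0.01 mg/mL. Make the straight substitution only if both rates and plateaus agree.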